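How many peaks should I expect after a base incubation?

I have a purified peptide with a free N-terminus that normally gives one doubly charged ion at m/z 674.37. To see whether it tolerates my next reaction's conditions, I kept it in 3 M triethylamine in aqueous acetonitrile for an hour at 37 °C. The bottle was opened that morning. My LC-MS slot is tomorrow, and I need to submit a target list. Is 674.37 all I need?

Most people would list only the parent, reasoning that a tertiary amine just removes protons. That misses the acetaldehyde triethylamine can contain, even when newly opened or distilled. It condenses with the N-terminus to form a Schiff base, adding 26.016 Da.

List two targets: 674.37 and 674.37 + 26.016/2 = 687.38. If the second appears, check its accurate mass and fragment it. An N-terminal adduct moves the b ions while the y ions stay put. Counting only the parent would make your peptide look more intact than it is.

For the repeat, add n-propylamine to the base solution at 7–9 mol% of the triethylamine, which is 210–270 mM in your case. Give it 20 minutes at room temperature to capture the aldehyde before the peptide goes in. If your next reaction uses an amine-reactive label, consider another base, since propylamine would compete.

Run base-free, untreated and pretreated samples together. Only the untreated one should show 687.38. I can't predict its size, because the reaction is reversible and few peptides have been examined.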